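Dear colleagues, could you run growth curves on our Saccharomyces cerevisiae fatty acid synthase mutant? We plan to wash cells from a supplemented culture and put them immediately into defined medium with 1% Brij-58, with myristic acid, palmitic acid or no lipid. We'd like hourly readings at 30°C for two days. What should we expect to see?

These mutants die within hours without lipid, but your immediate transfer removes that worry for the supplemented wells. We also check any assay that feeds cells through a detergent, because a mismatch between detergent and species can make a usable fatty acid score as negative. Brij-58 does this to starved Malassezia furfur, which grows on palmitic acid in Tergitol NP-40 but not in Brij. Your organism, however, is S. cerevisiae, whose synthase mutants are the very cells for which Brij-58 is an established carrier.

We'll therefore use your medium unchanged, with our routine cell-free blanks. Expect growth on both acids, probably better on myristic, and no sustained growth without lipid. You can read the curves as responses to the fatty acids.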